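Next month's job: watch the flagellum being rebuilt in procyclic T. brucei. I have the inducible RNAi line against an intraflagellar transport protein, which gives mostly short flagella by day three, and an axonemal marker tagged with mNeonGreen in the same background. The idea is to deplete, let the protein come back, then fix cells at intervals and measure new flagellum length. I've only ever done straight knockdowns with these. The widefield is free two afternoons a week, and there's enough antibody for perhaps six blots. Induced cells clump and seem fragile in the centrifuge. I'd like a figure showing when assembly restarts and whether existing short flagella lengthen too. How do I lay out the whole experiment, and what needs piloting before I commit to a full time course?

I'd induce for three days, wash out, and fix at 0, 4, 8, 12, 24, 48 and 72 hours, alongside uninduced and continuously induced cultures. Fixed samples can wait in cold, dark PBS for your microscope afternoons.

Pilot the washout first, since leftover inducer is the likeliest obstacle. Try tetracycline at 1, 10, 100 and 1,000 ng/ml and doxycycline at 0.1, 0.3, 1 and 3 ng/ml, and take the lowest dose reliably giving short flagella. Around 0.3 ng/ml doxycycline can induce fully yet still wash out in bloodstream forms, but your procyclics may need more. Wash three times in warm medium with tetracycline-free serum, spinning at about 600 g for 10 minutes and resuspending with a wide-bore tip. Check survival, then sample daily to find the recovery window and adjust your time points. If the cells fare badly, induce for only two days. Also check that mNeonGreen survives 10 minutes in 4% paraformaldehyde.

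Spend two blots on pilots and three on independent replicates, leaving one spare.

Stain with DAPI and measure about 100 unclumped cells per sample. In biflagellate cells, the new flagellum has the more posterior base. Plot old and new lengths separately against time, grouped by kinetoplast and nucleus number, with the fraction of cells building a flagellum alongside.

Whether existing flagella lengthen is harder to establish, because after one division an "old" flagellum may have been built during recovery. Concentrate on the first cycle after assembly restarts. Uniform mNeonGreen cannot date the axoneme, so direct proof would need a pulse-labelled marker such as HaloTag.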